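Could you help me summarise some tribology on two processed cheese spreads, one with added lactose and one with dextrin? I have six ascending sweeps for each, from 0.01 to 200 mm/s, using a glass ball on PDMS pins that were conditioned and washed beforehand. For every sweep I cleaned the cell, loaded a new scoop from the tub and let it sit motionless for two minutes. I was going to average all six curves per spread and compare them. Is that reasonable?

Yes, average all six. Pooling causes trouble when several sweeps are run on the same portion of an emulsion, because sliding may leave a film of coalesced fat that makes subsequent sweeps read low. You cleaned and reloaded every time, so each curve began with unrubbed cheese and they are all equivalent replicates.

1. Overlay the six traces for each spread. Keep the earliest along with the rest, and exclude a run only for an identifiable fault, such as loss of normal load.

2. Calculate the mean friction coefficient and standard deviation at each speed, and plot both spreads on a logarithmic speed axis.

3. Read the boundary peak height from each trace, along with friction at a few speeds chosen in advance, such as 10 and 100 mm/s.

4. Report the difference between the spreads for each measure with a Welch confidence interval, using six observations per spread.

If each spread came from a single tub, your scatter describes sampling and measurement within that tub. You would need independently made batches to extend the conclusion to the recipes in general.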